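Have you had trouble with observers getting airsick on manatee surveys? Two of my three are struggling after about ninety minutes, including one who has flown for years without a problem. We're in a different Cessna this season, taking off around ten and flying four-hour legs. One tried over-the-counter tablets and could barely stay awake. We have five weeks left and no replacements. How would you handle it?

I'd fly earlier and cut the legs to about ninety minutes, but have the Cessna checked for carbon monoxide before it flies again. Ordinary motion sickness is likelier, but a seasoned observer falling ill in a different aircraft could mean an exhaust leak, and the drowsiness may not have been just the tablets.

I'd work through it in this order:

1. Have a mechanic inspect the exhaust, heater shroud and cabin seals, and carry a digital low-level CO monitor. Headache, confusion or symptoms in smooth air raise suspicion. If it alarms, shut off cabin heat, open the fresh air vents and land. Anyone with symptoms after suspected exposure needs urgent medical assessment, and ordinary finger oximeters won't detect it.

2. Take off as soon as the light lets you see into the water, usually around eight, because thermals and cabin heat build from late morning. Take half an hour on the ground between legs. If you need late starts for winter basking counts, keep those flights short.

3. Ask for wider, gentler orbits, at about 20 degrees of bank, with level flight between groups. If the pilot is also new, compare GPS tracks with last season's for tighter circling.

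4. Check for distorted windows, low seats and poor rear ventilation. Swapping seats with your unaffected observer is a quick test. Use voice recorders and minimise time looking through cameras.

5. Ask a doctor about a scopolamine patch, which is usually less sedating than dimenhydrinate. It can blur vision and is unsuitable for some people, including those with angle-closure glaucoma, so trial it on a day off. A light breakfast and water help too.

Have everyone score their nausea every fifteen minutes, and level out when it starts rising. If they still struggle, alternate the two on shorter days and cover priority areas first. Log symptoms and schedule changes, since both can affect your counts.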